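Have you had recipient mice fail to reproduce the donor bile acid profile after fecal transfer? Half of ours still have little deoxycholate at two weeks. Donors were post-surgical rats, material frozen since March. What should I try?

I have no bench experience of my own, but my best bet is poor engraftment of the bacteria that make deoxycholate. They are scarce, oxygen-sensitive anaerobes, and a rat-to-mouse transfer adds a hurdle. I'd consider these causes, in order:

- The inoculum may have lost viability, especially without glycerol or after thawing. Use fresh material or single-use stocks in 10 to 15% glycerol at minus 80°C, prepared anaerobically at about 100 mg/mL in reduced PBS. Gavage 200 µL on three consecutive days.
- Some donors may have had few producers after surgery or perioperative antibiotics. Count injected courses too, since even vancomycin can lower secondary bile acids in rats when given repeatedly IP, though a single dose may not. Check their deoxycholate, since low levels could mean the transfer worked.
- Any antibiotic pretreatment may have lingered. Allow 48 to 72 hours of washout, and repeat the gavage weekly.

First, see whether failures cluster by donor, cage or preparation. Then incubate the stock anaerobically with 100 µM cholate for 48 hours alongside fresh healthy feces, measuring new deoxycholate. If only the fresh material converts, replace the stock. If both do, focus on the recipients.

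Resample feces at four weeks too, as colonization can lag. High cholate with low deoxycholate indicates missing dehydroxylation, while high taurocholate suggests broader engraftment failure. Don't expect an exact match, because mice make their own bile acid pool.

If it still fails, try germ-free recipients, or add Clostridium scindens as a separate rescue arm.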